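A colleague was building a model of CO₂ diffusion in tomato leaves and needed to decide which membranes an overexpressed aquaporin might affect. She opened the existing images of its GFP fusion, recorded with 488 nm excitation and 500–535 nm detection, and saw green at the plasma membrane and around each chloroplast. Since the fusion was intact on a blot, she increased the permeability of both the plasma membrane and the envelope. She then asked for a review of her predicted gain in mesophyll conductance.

The envelope term rests on light that has not been identified as GFP. Under these imaging conditions, native chloroplast fluorescence can look like a labeled envelope, although chlorophyll emits mostly red. The blot shows that the fusion is whole but says nothing about what glows at the rim. If that glow is background, the model lowers a resistance on the strength of an artifact.

She should restore the original envelope permeability and return to the microscope. After viewing untransformed tomato cells with unchanged settings, she should compare green fluorescence lifetimes at the rim, inside the chloroplast and at the labeled plasma membrane. A GFP rim should share the plasma membrane's lifetime, typically 2–3 ns, whereas autofluorescence is generally briefer. Unmixing with GFP and unlabeled chloroplast spectra is an alternative. A rim that passes still needs markers or immunogold to place it in the envelope.

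For now, only the plasma membrane location is supported. Even that permeability increase is an assumption, because extra aquaporin can leave mesophyll conductance without detectable change. She should test it by measuring conductance in the plants.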